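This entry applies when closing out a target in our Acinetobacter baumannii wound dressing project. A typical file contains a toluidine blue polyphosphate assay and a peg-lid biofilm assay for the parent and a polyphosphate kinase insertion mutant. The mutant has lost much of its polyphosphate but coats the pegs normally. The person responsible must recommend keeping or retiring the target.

1. Find every kinase copy by protein similarity, including PPK2, and locate your insertion. Annotations can miss the second PPK1.

2. Assay each paralog's mutant for polyphosphate and biofilm, **even when polyphosphate is normal**. PPK1B disruption drains the pool and spares biofilm, whereas PPK1A disruption does the opposite, so depletion alone cannot retire the family. Combine mutations if none affects biofilm, since copies can be redundant.

3. Use translucent, passage-matched cells, because phase and passage alter biofilm.

4. Give all strains vehicle or gallein, verified against each purified isoform. Choose the dose from dose-response and growth curves so that poor growth cannot explain the effect.

5. Run a genotype-by-treatment ANOVA with interaction and Tukey comparisons. The relevant mutant should equal the treated parent and fall no further, because its target is already gone. Exclude an assay floor.

6. Complement the mutant, since insertions can disturb neighboring genes. Record conclusions by isoform and endpoint, and test dressings separately.

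Results elsewhere are mixed, so confirm these roles in our strain before signing off.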